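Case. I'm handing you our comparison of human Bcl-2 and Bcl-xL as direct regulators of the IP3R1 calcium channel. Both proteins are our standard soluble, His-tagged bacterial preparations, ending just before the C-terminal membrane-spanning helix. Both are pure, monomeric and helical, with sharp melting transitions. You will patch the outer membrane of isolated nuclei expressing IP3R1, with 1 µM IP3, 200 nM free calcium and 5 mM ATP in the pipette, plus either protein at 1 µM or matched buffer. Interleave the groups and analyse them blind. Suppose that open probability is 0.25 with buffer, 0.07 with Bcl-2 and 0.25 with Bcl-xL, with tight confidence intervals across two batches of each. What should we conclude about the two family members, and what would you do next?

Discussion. The tempting reading is that Bcl-2 regulates IP3R1 and Bcl-xL does not, so I would start with how the negative could arise. Misfolding or a bad preparation is unlikely given the melting transitions and two batches. Access is fine, since the pipette faces the cytoplasmic side of the channel and Bcl-2 works from there. An open probability of 0.25 clearly leaves room for inhibition, and blinding and interleaving deal with drift and bias.

What those checks cannot cover is the missing helix. Both proteins are known to be tail-anchored in cells, and anchoring confines them beside their membrane partners. As an illustration, a hundred molecules per square micrometre within 10 nm of the membrane amount to roughly 17 µM, already oriented. A protein with an affinity of tens of micromolar could regulate the channel well when anchored and do almost nothing at 1 µM in solution. The helix could also contact the channel itself.

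Does cutting both proteins alike make the comparison fair? It does only if both depend equally on the anchor, which is untested. Bcl-2 may simply have enough affinity in its soluble portion to survive the truncation. Its success validates the recording, but cannot validate the Bcl-xL construct. Raising the soluble concentration might expose weak binding, although another negative would leave the helix question open.

I am therefore confident that soluble Bcl-2 lowers open probability by about 70 percent under these conditions and that soluble Bcl-xL has no detectable effect. Whether the native proteins differ remains unresolved, with a false negative from truncation a real risk.

Next I would compare the full-length proteins in the membrane, expressing each in the IP3R1 cells and patching their nuclei alongside empty-vector nuclei with the same pipette solution. Because Bcl-xL tends to favour mitochondria, I would confirm that comparable amounts are inserted in the outer nuclear membrane. Until that comparison is done, report the difference as one between the two soluble fragments.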